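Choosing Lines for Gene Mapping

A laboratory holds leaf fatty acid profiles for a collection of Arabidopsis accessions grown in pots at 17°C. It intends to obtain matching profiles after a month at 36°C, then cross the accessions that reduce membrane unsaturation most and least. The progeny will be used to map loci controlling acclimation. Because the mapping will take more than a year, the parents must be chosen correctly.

The ranking depends on keeping the hot plants growing, which calls for at least 80% relative humidity above about 32°C. Near 60%, even well-watered plants may stall or die, probably because water loss outruns uptake. Parents selected under those conditions could differ mainly in their response to dry air. Humid conditions allow about a month of vegetative growth at 36°C.

1. Run the chamber at 36°C with a logger at rosette height. If humidity falls below 80%, add a humidifier or vented covers, then recheck the temperature. Try a few pots first, since this threshold comes from a single laboratory's practice.
2. Establish all accessions for seven days at 17°C under continuous light at 120–150 µmol m⁻² s⁻¹. Transfer the heat group and maintain high humidity until harvest.
3. Grow fresh controls at a similar vapor pressure deficit. In kPa, VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), where T is in °C and RH is in percent. Both 36°C at 80% and 17°C at about 40% give roughly 1.2 kPa.
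4. Confirm that each accession keeps producing leaves. Compare any that fail at different humidities, still at 36°C, before classifying them.
5. Harvest expanded rosette leaves after 25–30 days. Major changes in 18-carbon fatty acids can take over a week, so early samples understate acclimation.
6. Measure fatty acid methyl esters by gas chromatography. Calculate the double bond index as Σ(mol% × number of double bonds)/100. Expect the wild-type reference to fall from about 2.4 at 17°C to about 1.5 at 36°C.
7. Rank the growing accessions by their decrease in index, and record humidity with the ranking.

Make the crosses with siblings kept cool. Seed production requires temperatures below about 34°C, and yield roughly halves even at 29°C.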